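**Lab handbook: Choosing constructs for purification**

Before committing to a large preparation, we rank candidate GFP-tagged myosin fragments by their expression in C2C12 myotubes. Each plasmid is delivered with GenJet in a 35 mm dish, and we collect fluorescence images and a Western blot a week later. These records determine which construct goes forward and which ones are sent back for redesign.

A hasty ranking could reject good constructs, because GenJet's recommended suspension procedure impairs fusion and leaves cultures dim.

1. Transfect attached myoblasts at roughly 95% confluence, since fusion requires close contact.
2. Replace their medium with 200 µL serum-free DMEM, then add 200 µL of complexes. This just covers the cells while limiting dilution.
3. After 20 minutes at 37°C, add 2 mL growth medium. Begin differentiation 3.5 hours later, a workable but unoptimized interval.
4. Confirm elongated myotubes before ranking, because failed differentiation can resemble a poor construct.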